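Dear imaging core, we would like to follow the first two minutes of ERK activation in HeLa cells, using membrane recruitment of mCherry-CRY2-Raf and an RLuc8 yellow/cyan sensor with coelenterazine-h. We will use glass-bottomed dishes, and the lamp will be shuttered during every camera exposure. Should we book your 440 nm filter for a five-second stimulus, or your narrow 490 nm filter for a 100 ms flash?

Most users worry about lamp light swamping the luminescence, but your shutter takes care of that. What remains is that the stimulus has a second route to the readout, through the reporter itself, and a change arriving by that route looks like the one you want. A cholera bacterium's iron-starvation reporter, for instance, rises in pump mutants because a separate stress response also drives its production.

Your second route runs through the luciferase reaction, possibly by excitation of its substrate. Five seconds at 440 nm reversibly lowers cyan emission and raises the ratio for up to two minutes, so you could credit ERK with an artifact throughout your recording.

Book the 490 nm filter. About 55 µW/cm² for 100 ms activates CRY2 while sparing the reporter. Focus using mCherry, confirm that it moves to the membrane, and bring a dish expressing only the sensor. Flashed with substrate present, that dish should show no ratio change.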